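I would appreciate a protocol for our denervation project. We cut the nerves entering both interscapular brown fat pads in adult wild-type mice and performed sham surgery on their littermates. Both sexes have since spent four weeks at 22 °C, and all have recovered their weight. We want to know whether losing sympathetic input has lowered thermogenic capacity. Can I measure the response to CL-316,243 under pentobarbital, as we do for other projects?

The standard assay uses pentobarbital to remove movement and handling noise, and its weakness is that the anesthetic also depresses the heart and lungs. Mice with body-wide sympathetic impairment probably cannot compensate, so their response can be small even when their brown fat is normal. Your surgery cut only the nerves to the interscapular pads. Autonomic control of the heart and lungs is intact in both groups, so go ahead under anesthesia.

1. Weigh each mouse, and alternate sham and denervated animals through the day.
2. Give pentobarbital at your institution's approved dose and confirm adequate depth.
3. Place the mouse in a calorimetry chamber at about 33 °C, because anesthetized animals lose heat readily. Watch its breathing throughout.
4. Record until you have a stable baseline.
5. Deliver CL-316,243 subcutaneously at 1 mg/kg. It acts on the adipocytes' own β3 receptors, so it works without the severed nerves. Include saline-injected animals to show any drift.
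6. Follow energy expenditure to its plateau while anesthesia remains adequate. Average the same plateau window for everyone and subtract each mouse's baseline.
7. Fit `increase ~ surgery * sex + body mass`, and compare denervated with sham mice within each sex.
8. Collect and weigh the pads. Confirm denervation by tyrosine hydroxylase staining or norepinephrine content, and measure UCP1 and respiratory chain proteins per depot.

At 22 °C, sham mice keep their brown fat recruited through its nerves, so expect a real tissue difference. A short stay in the warm chamber will not undo that history. Other depots remain innervated and also respond to the drug, so the whole-body difference may be smaller than the change in the pads. A reduced response accompanied by less UCP1 per depot can be read in the ordinary way, as lost thermogenic capacity.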